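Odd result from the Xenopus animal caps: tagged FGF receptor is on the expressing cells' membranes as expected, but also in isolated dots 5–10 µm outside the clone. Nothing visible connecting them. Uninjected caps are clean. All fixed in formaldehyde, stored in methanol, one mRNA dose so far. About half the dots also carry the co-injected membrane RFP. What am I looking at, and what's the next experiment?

My best bet is receptor in thin protrusions, such as cytonemes or retraction fibres, whose shafts were lost in processing. Routine formaldehyde can lose these even when cell bodies stain well, and methanol extracts membrane, leaving dots. Shed vesicles or debris come next, followed by overexpression driving either. The RFP suggests at least half are membrane from injected cells, and clean controls argue against background.

Image live caps next.

1. Inject your current receptor dose, a third and a tenth, keeping membrane RFP constant, and include RFP alone. Label neighbouring cells with a third membrane colour if possible.
2. Mount caps on glass under a coverslip supported by grease. Take confocal stacks at the clone edge in 0.5 µm steps every 30–60 seconds, letting cell bodies saturate to reveal faint threads.
3. Fix those caps in 4% formaldehyde with 0.1% glutaraldehyde and reimage from PBS, alongside siblings processed your usual way. Try making the fixative in PEM (100 mM PIPES, 5 mM EGTA, 2 mM MgCl₂, pH 6.8) to stabilize the cytoskeleton. It may need adjusting for caps, so check against your live images.

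Dots travelling along threads or riding their tips indicate protrusions, whereas threads left by a withdrawing edge are retraction fibres. Unattached dots moving independently favour vesicles, and dots inside neighbours suggest uptake. If they appear only at the highest dose, suspect overexpression, comparing in the RFP channel because the receptor signal will dim anyway.

If live imaging isn't available, do the fixation comparison alone. Connections that appear with the gentler protocol would largely settle it, but their absence wouldn't rule out protrusions.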